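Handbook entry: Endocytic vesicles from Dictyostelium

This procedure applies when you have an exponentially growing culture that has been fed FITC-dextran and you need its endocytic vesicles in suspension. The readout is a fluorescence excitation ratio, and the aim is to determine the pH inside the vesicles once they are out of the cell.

1. Prepare 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Do not substitute KCl for sucrose. Monovalent ions beyond about 25 mM can aggregate and alkalinize the vesicles, probably because cations exchange for protons while the pump is idle.
2. Titrate to pH 7.3 with Tris, since KOH adds potassium. Never dilute the sucrose, because even brief dilution can cost acidity.
3. Chill cells in five volumes of buffer for five minutes, then break them with two passes through a 5 µm polycarbonate filter.
4. Remove debris at 4 °C at 1,000×g (five minutes), 2,000×g and 4,000×g (ten minutes each). Pellet vesicles at 20,000×g (ten minutes). Skip density gradients, as ATP may not restore acidity lost there.
5. Resuspend in buffer containing 1 mM ATP and 10 mg/ml bovine serum albumin. Promptly read the 494/450 nm ratio at 518 nm emission against standards, expecting a pH slightly above 6. Confirm the gradient by collapsing it with 2 µM nigericin.
6. Check pH and clumping across a salt series at fixed osmolarity, because findings vary between laboratories.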